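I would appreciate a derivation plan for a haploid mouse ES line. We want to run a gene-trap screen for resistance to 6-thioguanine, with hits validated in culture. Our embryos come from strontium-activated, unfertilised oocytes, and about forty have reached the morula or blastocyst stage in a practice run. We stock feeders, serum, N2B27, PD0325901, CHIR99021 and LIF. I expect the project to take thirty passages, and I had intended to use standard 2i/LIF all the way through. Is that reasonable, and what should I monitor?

Yes, use standard 2i/LIF. The choice of medium needs more care with sperm-derived haploid lines that must retain paternal methylation at H19 and the IG-DMR, for example to produce semi-cloned mice. Those are kept in LIF, CHIR99021 and a Src inhibitor from plating, with serum withdrawn after one or two passages, because either 2i or continued serum lets the marks fade.

Your embryos come from unfertilised oocytes. They have no paternal genome, so there is no paternal methylation to preserve. Your main concern is keeping the cells haploid, since a second gene copy will mask recessive mutations.

1. Activate oocytes without cytochalasin so that the second polar body is extruded, and select embryos with one pronucleus.
2. Remove the zona from morulae or blastocysts and plate them individually on feeders in your usual derivation medium with 1 µM PD0325901, 3 µM CHIR99021 and 1,000 U/mL LIF.
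3. Dissociate the outgrowths after about a week and expand each separately in 2i/LIF.
4. Once there are enough cells, stain with Hoechst 33342 and sort the 1C peak, using diploid ES cells as a reference. Avoid the 2C peak, which mixes haploid G2/M cells with diploid G1 cells.
5. Repeat the sort every four or five passages, adjusting to how quickly each line becomes diploid. Check chromosome counts and mycoplasma status, and freeze early stocks.
6. Establish a 6-thioguanine kill curve under the exact conditions of the screen.
7. Sort immediately before mutagenesis, introduce the trap at low copy number, and allow about a week for existing protein to decay before selection. Keep an unselected reference population.
8. Map insertions, rank genes by independent hits and confirm candidates with fresh knockouts.

Hprt makes a useful positive control, because its loss confers resistance. It is X-linked, however, so recovery of autosomal mismatch repair genes is a better sign that the screen is benefiting from haploidy.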